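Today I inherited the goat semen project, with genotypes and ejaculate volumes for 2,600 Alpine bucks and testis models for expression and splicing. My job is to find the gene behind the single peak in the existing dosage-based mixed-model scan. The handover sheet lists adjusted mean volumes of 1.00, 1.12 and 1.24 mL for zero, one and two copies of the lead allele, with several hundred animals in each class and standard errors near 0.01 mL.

My first decision is which association statistics to carry forward. Male reproductive traits within a breed can have recessive loci, where heterozygotes resemble one homozygote class. A dosage scan then loses signal, and it makes sense to supply recessive statistics to the gene-level analyses. Here, however, each copy adds 0.12 mL, and the heterozygotes sit halfway between two well-estimated means. This locus is additive, so the existing scan is the right input.

I will align effect alleles with the prediction weights and run S-PrediXcan on the unthresholded additive statistics. Expression and splicing both get tested, with Bonferroni correction applied separately to genes and intron clusters. Next comes coloc.abf, in a window sized to the linkage disequilibrium in these goats, and I will keep significant genes whose PP.H4 exceeds 0.8.

Finally, I will add the best colocalized variant as a covariate to see whether the peak disappears, then plot the molecular phenotype by genotype to establish direction. If several genes share the signal, I will report them together as unresolved.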